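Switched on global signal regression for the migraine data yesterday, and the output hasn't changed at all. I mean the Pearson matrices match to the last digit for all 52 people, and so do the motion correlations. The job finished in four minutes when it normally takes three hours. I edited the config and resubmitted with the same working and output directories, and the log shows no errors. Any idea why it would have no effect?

It almost certainly reused the old results. Four minutes and identical digits suggest the pipeline found existing files and skipped denoising, since global signal regression would noticeably change Pearson correlations.

Run one participant with new, empty working and output directories. Check that the nuisance design matrix includes the global signal, and that the correlations shift to centre near zero, with more negative edges. If so, rerun all 52 in fresh directories, expecting about three hours, and keep the old results for comparison.

If the fresh run is still identical, the setting isn't being read. Check which config the job script loads, the option's spelling and any command line override, then confirm that the matrix step reads the new outputs.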